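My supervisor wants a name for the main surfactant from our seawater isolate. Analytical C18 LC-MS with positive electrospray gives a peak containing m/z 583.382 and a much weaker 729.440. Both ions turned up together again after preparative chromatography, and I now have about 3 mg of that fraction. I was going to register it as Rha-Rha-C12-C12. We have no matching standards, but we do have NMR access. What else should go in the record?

Record the fraction provisionally as a mono-rhamnolipid, and obtain an HSQC spectrum before registering it. Your ions differ by one rhamnosyl residue, but the heavier need not be the parent. Mono-rhamnolipids can give weak di-rhamnolipid ions, probably by capturing rhamnose released during electrospray.

Begin by overlaying the two ion traces. On a gradient that resolves genuine pairs, the di-rhamnolipid normally emerges first. Matching apexes and shapes through both separations favor a single compound, and the dominant lighter ion suggests one sugar.

NMR provides the independent check, which you need because real di-rhamnolipids can fragment and the evidence for sugar addition is narrow. Count the anomeric correlations. One rhamnose gives one, near 4.6–4.8 ppm for proton and 99–100 ppm for carbon, whereas a di-rhamnolipid gives two anomeric correlations. This identifies the bulk material, although it can miss traces.

If you find one, register a mono-rhamnolipid and list 729.440 as a probable source artifact. Then assign the chains from MS/MS of 583.382, since the intact mass alone cannot distinguish C12-C12 from C10-C14. A loss of 170.131 Da would indicate a terminal saturated C10 unit.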